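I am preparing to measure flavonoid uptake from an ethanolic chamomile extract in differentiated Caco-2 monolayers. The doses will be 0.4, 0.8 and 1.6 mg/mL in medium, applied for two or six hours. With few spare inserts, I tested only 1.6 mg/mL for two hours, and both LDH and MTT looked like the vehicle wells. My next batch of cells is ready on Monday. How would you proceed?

Spend Monday's cells on tolerance, because your result does not clear 0.4 or 0.8 mg/mL. An ethanolic extract can give a bell-shaped LDH curve, possibly because damaging hydrophobic constituents fall out of solution at high doses. MTT can stay high for hours in leaking cells, so it cannot settle the matter.

Run 0.05, 0.1, 0.2, 0.4, 0.8 and 1.6 mg/mL together at both exposure times. Dilute in ethanol first, add equal volumes to medium, and include vehicle and full-lysis wells. Calculate LDH release as 100 × (treated − vehicle) / (lysis − vehicle). Starting from the bottom, keep only doses below the first that exceeds 10%, even if higher ones look clean.

Meanwhile, read cell-free mixtures at 370 nm before and after a short, gentle spin. If the fraction of absorbance lost climbs with dose, the extract is precipitating. Add extract to cell lysate to check for assay suppression, and later measure LDH in the uptake wells too.

Evidence for this reversal is narrow, and your chamomile curve may simply rise with dose.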